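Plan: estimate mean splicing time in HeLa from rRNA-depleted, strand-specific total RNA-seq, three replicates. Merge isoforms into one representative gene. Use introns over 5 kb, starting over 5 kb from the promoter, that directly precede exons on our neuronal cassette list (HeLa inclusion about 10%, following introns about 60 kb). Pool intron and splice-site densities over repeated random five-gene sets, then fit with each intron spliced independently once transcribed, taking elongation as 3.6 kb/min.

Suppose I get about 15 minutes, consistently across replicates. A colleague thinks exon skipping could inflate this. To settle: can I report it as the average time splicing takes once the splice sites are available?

If 15 minutes were wrong despite agreeing replicates, the cause would have to be something they all share, such as when the model starts its clock. Yours starts when polymerase passes the intron's own 3' splice site. Across ordinary introns, mostly spliced constitutively, skipping would disturb that assumption only modestly. However, you have selected introns preceding exons that HeLa skips about 90% of the time.

In those transcripts, the upstream intron leaves in one piece with the cassette exon and the following intron. The acceptor actually used does not exist until polymerase has travelled another 60 kb, which takes about 17 minutes at 3.6 kb/min. Your intron keeps contributing reads throughout that wait, and the fit counts it as slow splicing. Weighted by 90% skipping, the delay is roughly 15 minutes, as large as your entire estimate. Random five-gene sets cannot expose this, because they all come from the same list.

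So no, you can't report it as splicing time once the sites are available. Your colleague is right, and the figure probably mostly measures transcription of the downstream intron. Actual splicing could take just a few minutes or less, but simple subtraction won't recover it, since a 20% error in elongation rate shifts the correction by roughly three minutes. Refit using constitutive introns, or model the skipped isoform with its clock starting at the downstream acceptor. As a check, apparent times in your current set should rise by roughly 2.5 minutes per extra 10 kb of following intron.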